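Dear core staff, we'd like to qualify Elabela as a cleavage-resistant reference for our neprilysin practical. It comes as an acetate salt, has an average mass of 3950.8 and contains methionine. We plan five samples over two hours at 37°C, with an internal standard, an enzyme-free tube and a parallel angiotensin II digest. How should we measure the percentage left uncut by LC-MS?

Dear colleagues, the usual objection to a resistance claim is inactive enzyme, and your angiotensin II digest will test that. My concern is that you want a total from an instrument that selects individual species. Material in a form it isn't set to recognize simply drops out of the count. Histologists meet this when brain sections stain negative for metals that they do contain, probably because the stain responds only to certain chemical forms.

For you, the hidden form would be oxidized Elabela, which can make up nearly half the peptide after two hours with neprilysin. Following only the original mass could make you discard a suitable reference.

Those oxidized chains are still uncut, so we'll include them. After scanning your first and last samples from m/z 300 to 1200, we'll monitor all full-length forms, starting with 659.5, 662.1 and 664.8. We'll add their areas, divide by the standard and express the result relative to a sample taken before enzyme addition. We'll do this for all five samples, because oxidation may depend on the enzyme preparation, making your enzyme-free tube an unreliable correction.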